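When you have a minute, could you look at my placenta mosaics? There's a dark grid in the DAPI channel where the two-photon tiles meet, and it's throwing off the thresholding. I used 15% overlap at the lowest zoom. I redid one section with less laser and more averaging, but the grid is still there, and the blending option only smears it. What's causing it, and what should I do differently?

The likeliest cause is uneven illumination at the lowest zoom. Excitation falls off at wide scan angles, and two-photon signal depends on its square, so every tile has dark edges. Blending can't restore that signal. Bleached overlaps are less likely, but your repeat doesn't rule them out, since less power with more averaging can bleach fixed DAPI about as much for the same collected signal.

To confirm, image a single tile of fresh tissue or a uniform fluorescent slide. Dark edges there mean shading. If it's flat, image across an old seam, where a stripe that moves with the tissue means bleaching and calls for less total exposure, such as fewer averages at the same power.

- Zoom in to about 1.5 to 2, or until the edges are within 10 to 20% of the centre, and keep 10 to 15% overlap.

- Record a flat-field reference from a dye solution with the same objective, zoom and wavelength. Subtract the dark offset from both tiles and reference, then divide each tile by the normalised reference before stitching.

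- Rescue the existing mosaics by running BaSiC in Fiji on the raw tiles and restitching. Give it plenty of tiles containing tissue, so it doesn't mistake villi for shading.

- If a faint grid remains, use local thresholding or StarDist, and check that nuclear counts near seams resemble those at tile centres.

If the falloff is strongly lopsided, ask the facility to check the beam alignment.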